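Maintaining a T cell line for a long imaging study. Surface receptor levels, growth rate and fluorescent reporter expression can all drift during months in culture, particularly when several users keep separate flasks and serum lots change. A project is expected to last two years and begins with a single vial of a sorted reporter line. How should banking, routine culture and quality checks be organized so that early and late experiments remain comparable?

Bank the line immediately and run the project as a series of short cultures from identical vials, so that cells in month 24 are the same culture age as those in month 2.

1. Make a master bank. Expand the original vial as little as possible, freezing two insurance vials early, then about 10 masters at 5 million cells each in 90% serum with 10% DMSO. Check mycoplasma, STR identity and recovery from a test thaw. Store in vapor-phase nitrogen, split between two tanks.

2. Expand one master into 30 to 40 working vials. That covers a thaw every six weeks, with spares for failures and revisions.

3. Set a culture window. Allow a week for recovery, use the cells for four to six weeks, then discard them, overlapping with the next thaw. One person should maintain the stock and supply everyone, and personal flasks should never be refrozen.

4. Standardize handling. Keep a Jurkat-like line between 0.1 and 1 million cells/mL, and seed at a fixed density the day before imaging. Keep any selection drug or IL-2 constant.

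5. Reserve two years of one serum lot after testing two or three. Do likewise for stimulating antibodies. If a change is unavoidable, compare old and new side by side, allowing two weeks for serum.

6. Check each thaw at the start and end of use. Record doubling time, viability, reporter intensity, CD3 and other relevant receptors, plus one response such as CD69 induction. Test for mycoplasma monthly. Reasonable starting limits are over 90% viability and reporter positivity, with intensities and doubling time within 20% of baseline.

7. Track the instruments with calibration beads and illumination power readings, since their drift can mimic a changing line.

If a culture fails, replace it rather than sorting it again, which selects a new population. If a second vial also fails, check medium and instruments before returning to a master. Log the vial, days in culture and serum lot with every dataset, and always image comparisons alongside their controls on the same day.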